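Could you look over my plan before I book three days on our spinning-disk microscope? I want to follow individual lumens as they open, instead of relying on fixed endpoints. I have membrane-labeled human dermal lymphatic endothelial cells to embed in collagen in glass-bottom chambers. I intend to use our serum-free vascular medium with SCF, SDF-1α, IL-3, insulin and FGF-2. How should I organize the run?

Change the medium before you book. With those factors alone, you will probably record solid cords that seem to break up, leaving few lumens to track at any resolution.

Prepare your medium with four additions. Use 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to block p38, and 10 µM tubacin to block HDAC6. These are meant to counter regression from the outset, so apply them as soon as the collagen has had its 30 minutes to set. Leave one chamber on your original medium.

Start acquiring stacks straight away at stored positions in every chamber. Watch for vacuoles inside cells, with open lumens and branching networks developing over 48–72 hours. Schedule a pause at 48 hours to supply fresh factors and drugs. At 72 hours, fix and stain for CD31, then verify your tracked lumens in orthogonal views.

Only one laboratory's work supports this approach, so the untreated chamber is your own check. Report your timings as those of drug-treated cells, and do not count on stability past day three.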